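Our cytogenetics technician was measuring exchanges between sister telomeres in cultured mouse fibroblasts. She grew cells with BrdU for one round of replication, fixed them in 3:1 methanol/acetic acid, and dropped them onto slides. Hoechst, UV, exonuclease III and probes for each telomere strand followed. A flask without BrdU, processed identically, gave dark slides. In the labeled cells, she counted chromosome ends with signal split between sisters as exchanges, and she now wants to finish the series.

Split signals arise when an exchange moves part of a parental strand to the other sister and digestion of the BrdU strands uncovers it. Tissue squashed in 45% acetic acid can show a similar pattern through DNA damage, which is why such squashes call for 13% acetic acid/4% formaldehyde. That artifact, though, appears even without BrdU. Her preparations are conventional methanol/acetic acid spreads, and her fully processed unlabeled cells stayed dark. Her scoring therefore stands, and she can complete the series with the same fixative.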